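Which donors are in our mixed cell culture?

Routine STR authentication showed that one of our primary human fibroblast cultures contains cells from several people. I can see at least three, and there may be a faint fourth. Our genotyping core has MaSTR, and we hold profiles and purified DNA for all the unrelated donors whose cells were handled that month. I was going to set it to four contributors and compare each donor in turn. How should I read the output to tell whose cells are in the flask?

The usual approach is to read the Simple likelihood ratio (LR), labelled "sub-source", but it can point to donors who are absent. It multiplies across loci without tracking contributor position, probably letting someone match one component here and another there. If your fourth contributor doesn't exist, that loose component adds chances to fit, and you should expect absent donors to exceed 1 however clean the DNA is.

Use the Overall LR, regardless of its "sub-sub-source" label. For four unrelated unknowns, multiply a donor's locus LRs with that donor held in position 1, giving P₁. Do likewise for the other positions. Then Overall LR = (P₁ + P₂ + P₃ + P₄)/4. This asks whether the donor is present in any position, and absent donors usually stay under or close to 1.

1. Check that your release defines both statistics this way, and specify "Overall LR" on your results sheet.
2. Blend stored DNA into known mixtures. Analyse each at the correct count, one below and one above, saving both LRs for included and omitted donors.
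3. Challenge every model with plenty of simulated non-contributors. A calibrated LR reaches x in at most about 1/x of them. Investigate if they keep landing above 1.
4. Analyse the culture with both three and four contributors, and report any changed calls. Undercounting can wrongly exclude minor or equal donors. Overcounting can move a real minor's Overall LR up or down by a couple of orders of magnitude, sometimes more. An unchanged dominant donor doesn't validate your count.
5. Rerun the analysis, looking for agreement within about a factor of ten. Reamplify if a component is faint, as dropout can alter its LR enormously.

Don't skip the blends. The evidence behind this advice is limited and doesn't extend to relatives, so you need to see how large the effect is with your own kit and cultures.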